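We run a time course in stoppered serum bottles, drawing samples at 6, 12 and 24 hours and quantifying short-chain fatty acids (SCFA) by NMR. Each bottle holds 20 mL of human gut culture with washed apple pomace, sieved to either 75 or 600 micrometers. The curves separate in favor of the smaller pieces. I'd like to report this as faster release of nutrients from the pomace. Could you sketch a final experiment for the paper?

Curves like these record everything that particles do to a community, including effects unrelated to feeding it. Plain glass beads can give a modest SCFA boost that increases as they get finer, and it can remain at 24 hours despite 5% dissolved glucose. More time points alone therefore won't establish nutrient release. Your last experiment needs an inert comparison.

First, prepare pomace bottles with 200 mg of either fraction in 20 mL of minimal medium containing 0.05% glucose. Leave pomace out of one set.

Second, prepare washed beads near 75 and 600 micrometers, at perhaps 0, 0.2, 1 and 5 g per bottle.

Third, and most important, supply identical glucose to bottles with and without beads. A physical boost is only visible when there is something to ferment. Use 5% in one set, and tune another to produce about as much SCFA as pomace.

Fourth, take overnight cultures from at least five donors and add each at 1% to all conditions. Keep them anaerobic at 37°C for 24 hours, sampling every bottle alike.

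Fifth, analyze the endpoint with SCFA ~ bead size + bead mass + (1 | donor). Ask whether more glass and finer glass each give more acid. Because glass can shed alkali, also follow pH in live and sterile bottles and include beads of another material.

Finally, obtain bead surface area from 6 × mass / (density × diameter). Set the size gap for pomace against the size gap for beads at comparable area, rather than deducting whatever 5 g of glass does. Spheres in sugar only loosely resemble pomace, so present any correction as an estimate.

Matching yield and area and checking for leaching are sensible but untried measures. Not every group finds the bead effect, and its mechanism is unknown, so establish its magnitude in your bottles before deciding how much to credit to nutrient release.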